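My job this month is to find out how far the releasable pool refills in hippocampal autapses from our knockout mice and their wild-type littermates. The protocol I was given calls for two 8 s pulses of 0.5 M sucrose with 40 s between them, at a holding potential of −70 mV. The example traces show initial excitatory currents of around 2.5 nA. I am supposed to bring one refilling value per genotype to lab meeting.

A sucrose pulse can itself increase access resistance, to something like double by the time the next one arrives. If mine goes from 7 to 14 MΩ uncompensated, a completely refilled pool would give a peak ratio of 1/(1 + 2.5 nA × 7 MΩ/70 mV), or 0.80. The charge ratio would probably be closer to one, but still misleading. I have only weak grounds for expecting that exact rise, so each cell must supply its own values.

I will therefore program a 5 mV downward step 100 ms before each pulse and take resistance as voltage over peak capacitive current. Readings at break-in and at the end could hide a temporary increase. I will also settle my rejection criteria now and compensate wherever it stays stable.

Where voltage errors matter, I will rescale current magnitudes by 1/(1 − IR/V), with R the uncompensated resistance and V the driving force, before removing the plateau and integrating. That shows how sensitive my answer is.

My slide will say "relative charge recovery at 40 s" and show both resistances and the amplitudes for each genotype, since a mismatch in either could imitate a phenotype.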